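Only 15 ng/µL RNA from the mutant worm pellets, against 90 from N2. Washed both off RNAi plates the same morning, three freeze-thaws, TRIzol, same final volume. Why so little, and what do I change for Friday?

Most likely you started with less tissue. Mutants often grow more slowly or have smaller broods, so plates washed on the same morning can hold fewer, younger worms, which could easily explain a sixfold gap. If the mutant pellet was visibly smaller, that is probably your answer. If the pellets were similar, suspect a lost RNA pellet or incomplete lysis.

For Friday, match by stage and number. Check the mutant plates now, and harvest when they reach the stage you use for N2, even if that means collecting later. Count a few 10 µL drops of each suspension and aim for about 1,000 young adults per sample, pooling plates as needed. Wash in M9 with 0.01% Tween 20 so worms don't stick to the plastic, remove nearly all the liquid, and add 1 mL TRIzol. Samples can then wait at −80°C to be extracted together.

Increase to five or six freeze-thaws with hard vortexing between them, and bead-beat if intact worms remain. Add 10 to 20 µg of glycogen or GlycoBlue with the isopropanol so you can see the pellet, dry it only briefly, and dissolve it in 15 to 20 µL. If worms are scarce, a low-elution-volume column is a good alternative.

Keep the existing sample, since 10 µL gives 150 ng, usually enough for RT-qPCR if the stages matched. Recheck it by Qubit first, because residual phenol inflates NanoDrop readings.

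If the mutant grows well on OP50 but lags even on empty-vector HT115, compare it with an independent allele on pure HT115 before attributing expression changes to your gene. The change of food can expose a background mutation.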